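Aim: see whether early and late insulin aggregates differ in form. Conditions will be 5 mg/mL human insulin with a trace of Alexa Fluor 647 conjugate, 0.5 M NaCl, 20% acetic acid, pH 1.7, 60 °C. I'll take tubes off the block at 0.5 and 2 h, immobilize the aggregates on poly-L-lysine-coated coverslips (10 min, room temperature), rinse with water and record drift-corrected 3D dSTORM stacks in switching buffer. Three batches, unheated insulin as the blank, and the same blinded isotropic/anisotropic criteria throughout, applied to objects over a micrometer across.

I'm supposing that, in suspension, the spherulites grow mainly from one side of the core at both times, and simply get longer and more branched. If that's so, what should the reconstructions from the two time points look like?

Let's start with what dSTORM was built for: thin, fixed structures whose dyes are reachable by the switching buffer. We have thick, unfixed protein aggregates, so we should check whether they stay intact, blink properly and fit within the imaging depth.

First, we move them from acid and salt into water and then near-neutral thiol buffer. Soluble insulin and loose material will wash away, but micrometer-sized amyloid is held by extensive hydrogen bonding and generally comes apart slowly under such mild conditions. Poly-L-lysine is an imperfect adhesive for positively charged insulin, although 0.5 M salt screens the repulsion. We may lose objects or a few delicate tips, but erasing one-sided growth would take wholesale remodeling, which is unlikely.

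Second, we need thiol to reach the dye. Spherulites are largely hydrated fibril networks, so small molecules should penetrate, and trace labeling limits overlapping emitters. A compact core may localize less well than the branches. That would distort apparent density, but it would hardly hide a micrometer-scale outgrowth.

Third, a single 3D acquisition covers only roughly a micrometer in depth. Stacks extend this, though the upper parts of large objects may be dimmer or clipped. Elongated aggregates will tend to settle on their sides, which puts their asymmetry in the plane we resolve best. An occasional end-on object could look round.

So, if the supposition holds, we should see mostly anisotropic objects at both times. At 0.5 h, those large enough to score, possibly few, should show a compact core with a short tuft or fan on one side. At 2 h, we should see longer, more branched fans, with the core still off-center and their directions random across the coverslip. Size and branching should increase without a general conversion to radially symmetric spheres, and the unheated blank should show essentially no micrometer-sized objects.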